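Antithrombin can stop binding to cells altogether when one enzyme that adds 3-O-sulfate to their surface sugars is deleted. Yet most of that modification may remain, because antithrombin recognises only some of the motifs carrying it. I would have called those cells free of it.

My other reading concerned drug susceptibility in a cattle bacterium. Primers based on the reference strain amplify one version of the drug's target gene and skip a divergent second version, which often holds the telling mutation. The sequence looks normal. Both times, a test for one variety gets taken as a test for the family.

Now for my own job.

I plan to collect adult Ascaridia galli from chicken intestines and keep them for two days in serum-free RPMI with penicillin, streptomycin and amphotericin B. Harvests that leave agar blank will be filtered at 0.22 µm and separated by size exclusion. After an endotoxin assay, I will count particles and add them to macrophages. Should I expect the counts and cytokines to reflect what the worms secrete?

I am clearing all bacteria with two selective tests. Agar, like antithrombin, reports a subset, and the endotoxin assay, like the primers, needs a feature that some relatives lack. Mycoplasma would escape both, since it generally fails to show on routine plates and has no lipopolysaccharide.

Unlike an overlooked gene, it also needs removing. In Ascaris cultures it can outlast washing and my three drugs, pass the filter and accompany the vesicles. For chicken worms that is only a suspicion, but if it holds, counts could run high and TLR2 stimulation could be credited to the worm. I can't say by how much.

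I'll pilot ciprofloxacin at 10 µg/mL in the washes and 5 µg/mL throughout culture, keeping the other drugs. Those doses come from Ascaris, so I'll compare mycoplasma status, motility and vesicle activity with and without it. Every day's harvest gets a mycoplasma PCR as well as a plate, and must pass both before pooling.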